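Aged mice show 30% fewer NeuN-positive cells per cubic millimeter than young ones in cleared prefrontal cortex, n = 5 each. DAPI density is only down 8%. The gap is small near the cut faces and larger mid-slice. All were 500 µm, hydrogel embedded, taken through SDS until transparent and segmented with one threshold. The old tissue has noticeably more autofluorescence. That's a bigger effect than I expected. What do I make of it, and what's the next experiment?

Most of that 30% is probably a detection artifact. Normal aging causes little cortical neuron loss, and a real loss wouldn't track distance from a cut face. Losing 30% of neurons should also lower DAPI density by more than 8%, unless glia increased.

If the old slices took longer to turn transparent, suspect over-clearing first. At 500 µm, NeuN labeling can get shallower by three days in 200 mM SDS at 37°C, probably through epitope damage, while DAPI and the surface look normal. This varies between labs, so check it in your tissue. Old tissue may also be harder for antibodies to penetrate, which DAPI, being small, largely escapes. Next is the single threshold, which drops dim cells as scattering and autofluorescence erode contrast. Unequal SDS exposure can also alter swelling, which alone could explain the DAPI gap.

First, compare the groups' SDS times, plot the NeuN to DAPI ratio against depth in your existing stacks and hand count a few blinded subvolumes. Then cut a stained slice from each age crosswise and image the exposed face. A dim center means a staining problem, so clear spare slices from both ages for one, two and three days, and choose one shared time by NeuN depth and brightness. If centers stay dim, try longer incubations with more antibody, or 200 µm slices. An evenly bright face points to optics or segmentation, so improve index matching and use local thresholds.

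The deciding experiment is a blinded optical fractionator count on uncleared 40 to 50 µm sections, ideally from the same animals, since total number is unaffected by swelling. Use far-red NeuN, quench lipofuscin with TrueBlack or Sudan Black B, and add a Nissl series in case old neurons simply express less NeuN. I'd believe only the deficit that survives that.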